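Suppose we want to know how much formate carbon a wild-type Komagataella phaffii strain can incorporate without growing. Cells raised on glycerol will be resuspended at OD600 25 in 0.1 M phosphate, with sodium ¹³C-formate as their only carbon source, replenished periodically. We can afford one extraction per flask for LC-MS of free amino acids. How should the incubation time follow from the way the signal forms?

Most people would wait three days, expecting label to accumulate. But enrichment is labelled molecules divided by total molecules, and free pools turn over. It therefore drops whenever incoming material is less labelled than the pool, so waiting guarantees nothing. In these cells enrichment rises and then falls despite refeeding, leaving less at 72 hours than at 24. It follows that late extraction understates assimilation. Methionine retains its label and masks this, so judge timing by serine, glycine and aspartate against unlabelled controls. Extract at about 24 hours.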